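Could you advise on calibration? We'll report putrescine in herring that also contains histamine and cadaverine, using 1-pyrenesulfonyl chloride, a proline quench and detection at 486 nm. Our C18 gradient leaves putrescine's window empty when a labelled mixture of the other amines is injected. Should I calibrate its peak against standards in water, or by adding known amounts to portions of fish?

Glare from leftover reagent is what people usually fear, but you quench it, and your wavelength favours products carrying several pyrenes.

I did pause over reading a single peak after a reaction on a mixture. Molecules with extra reactive groups can emerge in several forms, which matters if you need their total or if one overlaps your target. Histamine can give three doubly labelled peaks, probably through its imidazole ring, so measuring it means summing them, and the last can inflate cadaverine.

That may well happen in your vials. However, you're reporting neither amine, and none of their products lands in your window. Putrescine is linear and gives one peak, so ordinary integration is right.

Take your second option, since fish matrix can lower the response. Spike portions before extraction, plot that one peak's area against the concentration added, and divide the intercept by the slope.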